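A blank result can persuade you that a tagging fusion will never work. When most of the membrane protein AMFR is joined to an enzyme that tags its binding partners, hardly anything is labelled. Yet short pieces of AMFR work well, possibly because they give the enzyme better access.

Gene switches can deceive too. Destroying one protein's binding sites in an enhancer may silence it, suggesting that an activator has been lost. If that protein merely restrained a repressor, destroying the repressor's sites as well brings expression back. In each case, something retained conceals an ability that further removal reveals.

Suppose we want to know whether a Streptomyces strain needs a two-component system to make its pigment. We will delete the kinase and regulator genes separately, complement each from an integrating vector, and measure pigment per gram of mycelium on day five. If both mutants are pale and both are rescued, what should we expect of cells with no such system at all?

That prediction extrapolates from partial removal to total absence, which fails whenever the retained part causes the trouble. Here the surviving protein stands where AMFR's extra bulk or the unrestrained repressor stood. A solitary kinase might phosphorylate other regulators, and a solitary regulator might be stuck on, although neither explanation is established. Cells without the system could thus be pale or fully coloured, and assuming the former risks overstating its role.

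Matching single mutants do not prove a requirement, even with rescue, because complementation repairs function and partnership together. Unlike the fusion, this problem needs no search for good boundaries.

1. Build an unmarked, in-frame double deletion that leaves no functional domains.
2. Restore both genes at near-native expression, and give the comparison strains empty vector.
3. Measure all strains together.
4. If the double is pale and rescued, call the system required for normal pigmentation. If its confidence interval excludes a meaningful loss, call the system dispensable on this medium.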